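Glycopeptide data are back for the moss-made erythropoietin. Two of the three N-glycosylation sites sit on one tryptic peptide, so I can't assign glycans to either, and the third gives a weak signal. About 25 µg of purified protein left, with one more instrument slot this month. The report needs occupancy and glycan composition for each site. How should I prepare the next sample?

Add a Glu-C digestion after trypsin. Assuming native human EPO, it cuts between Asn24 and Asn38 and shortens the long Asn83 peptide, which may improve that signal too. Check your construct in silico, then commit about 10 µg and keep the rest. If you can, rehearse on commercial EPO.

Denature with an acid-labile surfactant in 50 mM ammonium bicarbonate, reduce with 5 mM DTT, alkylate with 15 mM iodoacetamide in the dark, and quench with DTT. Digest with trypsin at 1:50 for four hours at 37 °C, then inactivate at 95 °C for ten minutes.

Take a third for occupancy, dry it, and treat it with PNGase A at about pH 5 in oxygen-18 water. Occupied sites gain 3 Da, distinguishing them from earlier deamidation. PNGase F is suitable only if your line lacks core α1,3-fucose. Do this before Glu-C, which leaves Asn24 and Asn38 at peptide N-termini, where release is poor. Heat-inactivate, dry and return it to bicarbonate at pH 7.8.

Digest both portions with Glu-C at 1:20 overnight at 25 °C, then acidify and spin out the surfactant. The short glycopeptides can wash through C18, so load directly in 1 to 2% acetonitrile if the facility allows. Skip HILIC enrichment, which discards the unoccupied peptides.

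Run the deglycosylated portion first to confirm cleavage, and calculate occupancy from labelled versus unlabelled peptide areas. Then run the glycopeptides with stepped HCD at around 20, 30 and 40% for composition. Search with up to three missed cleavages and plant glycans, including xylosylated, fucosylated, methylated and Lewis a forms. Save enough for a targeted Asn83 injection.

If nearby glycans block cleavage, EThcD on the linked peptide can assign them, so ask for it beforehand. Without EThcD, bring a backup proteinase K digest of about 3 µg to the same slot. Its ragged peptides can give composition by site, but aren't reliable for occupancy.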